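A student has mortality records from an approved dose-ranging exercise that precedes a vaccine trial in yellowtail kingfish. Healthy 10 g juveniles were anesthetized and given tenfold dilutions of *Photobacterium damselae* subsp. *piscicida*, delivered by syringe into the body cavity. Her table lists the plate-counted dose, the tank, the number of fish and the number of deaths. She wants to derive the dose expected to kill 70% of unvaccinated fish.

The usual approach regresses mortality on log dose, which fails if exposure poorly predicts entry. Write the internal dose as N = fD, where f is the fraction of the administered dose D that enters. In briefly bathed, intact kingfish, f appears tiny and erratic, so a standard tail cut is needed. Her syringe makes f approximately one, so N ≈ D and ordinary fitting applies. She should fit mortality p by binomial regression, ln[p/(1 − p)] = a + b log₁₀D, and check agreement between tanks. Setting p = 0.7 gives log₁₀D = (0.847 − a)/b.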